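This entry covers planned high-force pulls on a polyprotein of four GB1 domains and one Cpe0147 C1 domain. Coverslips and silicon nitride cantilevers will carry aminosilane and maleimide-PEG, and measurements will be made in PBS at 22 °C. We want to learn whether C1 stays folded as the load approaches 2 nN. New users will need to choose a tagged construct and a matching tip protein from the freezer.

The usual instinct is to choose covalent SpyTag/SpyCatcher, but bench experience shows that it reaches lower maximum forces here. The constructs and tip proteins also differ, so the cause is unsettled.

1. Take the Fgβ construct and SdrG tips, because this reversible pair exceeds 2 nN.
2. Run a pilot at 1.6 μm/s to establish your force range.
3. Keep only single tethers with four GB1 steps, because these identify the construct.
4. If C1 stays folded, claim stability only up to the forces reached, since it was tested no further.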